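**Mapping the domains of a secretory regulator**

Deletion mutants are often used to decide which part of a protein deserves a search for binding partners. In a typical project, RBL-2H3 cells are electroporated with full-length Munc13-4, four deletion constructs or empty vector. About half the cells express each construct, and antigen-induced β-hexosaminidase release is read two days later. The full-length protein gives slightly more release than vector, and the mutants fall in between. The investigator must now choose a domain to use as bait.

A mutant cannot be classed as inactive until the intact protein clearly separates from vector. Untransfected cells secrete into the same supernatant, roughly halving every difference, so the panel should be repeated on enriched cultures. Although stable lines need a week or more of selection, one day can bring a half-positive population close to 90%.

1. Verify that all six plasmids confer mammalian neomycin resistance, and electroporate at least double the usual cell number.
2. Allow 24 hours of drug-free recovery.
3. Treat every culture, including the vector control, with 0.6 mg/ml G418 from hour 24 to hour 48.
4. Wash, replate equal numbers of viable cells, sensitize with IgE and stimulate.
5. Calculate release as supernatant activity/(supernatant + lysate activity), with unstimulated wells for each construct.

Support for this schedule comes from one laboratory and one cell line, so first confirm enrichment by flow cytometry with an EGFP resistance plasmid. Once full-length Munc13-4 clearly enhances release, choose a domain whose deletion removes that enhancement despite comparable expression on a blot.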